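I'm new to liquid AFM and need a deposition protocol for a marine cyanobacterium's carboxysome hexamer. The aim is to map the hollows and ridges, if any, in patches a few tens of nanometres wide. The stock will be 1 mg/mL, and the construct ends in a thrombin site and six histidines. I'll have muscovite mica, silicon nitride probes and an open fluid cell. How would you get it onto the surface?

Best answer: You need to immobilise a fragile assembly while preserving its contours, and those aims compete. The more intimately a thin layer touches a smooth solid, the more its topography tends to become that of the solid.

With these hexamers, the tempting route is to trim off the tag, discover that little sticks, and compensate with magnesium and lots of protein. You can get handsome flat sheets that way, probably because the mica irons them out, and your map would then miss any hollows.

Leave the thrombin in the freezer. The tag can anchor the protein to negatively charged mica, and together with its linker it probably provides enough slack for bending.

Dilute the stock a hundredfold in phosphate or MES at pH 6.5, free of divalent cations. Staying below pH 7 matters, because the histidines need positive charge to bind. Put 5–10 µL, which is 50–100 ng, into buffer on fresh mica, and keep it wet and unfixed. Scan at intervals for up to an hour, looking for scattered islands with bare mica as a height reference. If none appear, try half a pH unit lower or a little more protein, still without magnesium.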